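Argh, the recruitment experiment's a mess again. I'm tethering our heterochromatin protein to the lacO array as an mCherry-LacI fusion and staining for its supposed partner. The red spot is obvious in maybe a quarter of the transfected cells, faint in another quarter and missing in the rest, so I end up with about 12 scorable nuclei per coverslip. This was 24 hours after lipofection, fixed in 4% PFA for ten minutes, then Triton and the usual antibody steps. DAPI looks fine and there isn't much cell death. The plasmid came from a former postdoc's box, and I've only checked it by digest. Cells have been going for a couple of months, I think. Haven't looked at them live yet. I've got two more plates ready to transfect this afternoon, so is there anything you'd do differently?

Yes, I'd use less fusion plasmid, since excess free mCherry-LacI probably hides the spot. Try a quarter and a tenth of your usual amount, topped up with empty vector, and include mCherry-LacI alone, which you need as the recruitment control anyway.

Before transfecting, check your old coverslips, focusing through each nucleus. If the brightest nuclei lack spots, that supports overexpression. If spots are missing at every brightness, suspect array loss or a mixed population after two months in culture. Thaw an early vial today regardless, and use the line's recommended selection.

Tomorrow, look live at 16 to 24 hours. If mCherry-LacI alone also gives few spots in dim cells, blame the cells, and subclone if the fresh vial is no better. If only your fusion fails, it may be binding native heterochromatin or carry a mutation, so send it for whole plasmid sequencing now. If spots are clear live but poor after staining, fixation is the problem, so try fresh PFA and an anti-RFP antibody.

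On one spare coverslip, try 0.2% Triton in cold CSK buffer for a minute before fixing. This removes free protein and can reveal hidden spots, though it may also strip a weakly bound partner. Pick nuclei using only the red channel, and tile the coverslip to get 50 or more per condition.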